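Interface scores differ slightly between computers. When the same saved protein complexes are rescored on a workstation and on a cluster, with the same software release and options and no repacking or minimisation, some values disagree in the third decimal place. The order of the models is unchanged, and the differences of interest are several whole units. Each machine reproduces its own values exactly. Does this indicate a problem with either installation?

No, this is normal, and there is no reason to reinstall or rerun anything.

The likely cause is floating-point rounding. Different processors, compilers and maths libraries do the same arithmetic in slightly different ways, even with the same software release. An interface score is a small difference between large sums, so those effects can reach the last printed digits. Exact repeatability on each machine and an unchanged ranking fit that explanation, and your differences of interest are roughly a thousand times larger than the discrepancy.

You can carry on with both machines, with a few useful habits:

- Score each final comparison set on one machine, and record the release, build and options.
- Report scores to one decimal place, since the scoring function is not physically accurate beyond that anyway.
- Compare outputs using a tolerance, such as 0.01 units, rather than requiring identical files.

If you later add repacking, minimisation or docking, tiny numerical differences can send individual runs to different structures, even with the same random seed. In that case, compare score distributions over repeated runs.

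I would only investigate if plain rescoring began to differ by tenths of a unit or more. Comparing the individual energy terms for one complex would then be the quickest way to trace a mismatched weights file, parameter file or input.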